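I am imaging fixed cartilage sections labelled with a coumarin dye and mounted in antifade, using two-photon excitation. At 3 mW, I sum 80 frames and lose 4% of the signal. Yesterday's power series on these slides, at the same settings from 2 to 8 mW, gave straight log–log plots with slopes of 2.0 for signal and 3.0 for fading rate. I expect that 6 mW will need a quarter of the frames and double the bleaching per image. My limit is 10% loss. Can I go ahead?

Yes, your calculation holds. The square-and-cube rule causes trouble when its exponents are borrowed for a dye that behaves differently. Fixed, mounted DAPI near 590 nm, for example, appears to bleach with an exponent no higher than 2, so the rule overstates its cost at higher power. Your exponents come from your own slides, mountant and optical settings, and both powers lie within the straight part of your plots. You can use them directly.

Doubling power gives 2² = 4 times the signal per frame, so collect 20 frames. The fading rate per frame rises by 2³ = 8. With a quarter as many frames, the bleaching dose per finished image doubles.

For exponential decay, retaining 96% at the old setting means retaining 0.96², or about 92%, at the new one. A loss of about 8% is within your limit.

Set 6 mW at the specimen, keep the other settings as they are, and give the first finished image the usual check for damage and changes in your measurement. Then run the remaining sections.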